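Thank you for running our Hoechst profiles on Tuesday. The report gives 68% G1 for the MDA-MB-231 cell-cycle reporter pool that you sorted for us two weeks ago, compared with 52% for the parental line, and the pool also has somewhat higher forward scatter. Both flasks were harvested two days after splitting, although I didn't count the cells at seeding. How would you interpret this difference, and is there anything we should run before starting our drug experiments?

The pool probably is spending longer in G1, but I'd repeat the comparison with counted cells before believing the size of the difference. Uneven density or spent medium can shift G1 this much. However, crowded cells usually get smaller, so the higher forward scatter makes me lean toward cells that keep growing while division is delayed. Scatter is only a rough guide to size, and Hoechst alone can't distinguish a long G1 from arrest.

If the difference holds, my first suspect is high reporter expression or multiple integrations, particularly if we collected the brightest cells. Next is an enlarged, arrested subpopulation left by transduction or selection, so look for big, flat cells in the flask. The sort may also have favored a larger, slower subset of the line. If your reporters include Cdt1 and SLBP, we should review the gate, since cells brightest for both are often quiescent or senescent. Any synchrony from sorting on one color should have faded by two weeks.

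Seed both lines at about 100,000 cells per well in six-well plates, in the same medium without selection antibiotic, and count triplicates daily for four days. On day two, while they're below about 70% confluence, give spare wells 10 µM EdU for 30 minutes and bring them for DNA profiling. Use a click kit that preserves fluorescent proteins. We can then compare dim and bright cells, bearing in mind that a Cdt1 reporter also gets brighter simply because G1 lasts longer. A separate 48-hour label with about 1 µM EdU will help reveal cells that never enter S phase.

If the profiles converge and doubling times agree within roughly 10 to 15%, go ahead with the drugs. If there is a distinct noncycling fraction, passage two or three more times and retest, since it should dilute out. If the whole pool is slow, we can sort for dimmer cells, or you can transduce again at a lower dose. If you do rebuild and the construct carries H1-Maroon1, as FUCCI-4 does, try a version without it alongside. That fusion can slow U2OS growth, though it may not affect your line.

It's worth the week, because slow growth can masquerade as drug resistance. Include a time-zero count in the drug experiments so you can correct for growth rate.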